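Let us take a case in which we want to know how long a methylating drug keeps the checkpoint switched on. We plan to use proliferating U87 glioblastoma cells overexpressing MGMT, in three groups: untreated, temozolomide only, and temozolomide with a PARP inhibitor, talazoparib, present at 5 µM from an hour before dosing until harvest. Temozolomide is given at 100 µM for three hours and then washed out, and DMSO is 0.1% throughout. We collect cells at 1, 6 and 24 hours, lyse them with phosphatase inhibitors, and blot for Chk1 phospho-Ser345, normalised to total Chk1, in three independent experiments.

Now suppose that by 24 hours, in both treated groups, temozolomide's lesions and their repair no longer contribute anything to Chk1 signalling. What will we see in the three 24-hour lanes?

I'll follow a cell through each treatment. With temozolomide alone, it acquires methylated bases for three hours. MGMT removes O6-methylguanine, and base excision repair handles the N-methylpurines. By 24 hours, on our supposition, none of this is signalling, so its Chk1 has no reason to differ from that of an untreated cell.

A cell in the combination group has a different day. Temozolomide is washed away, but talazoparib stays for about 25 hours. Throughout that time the cell generates its own single-strand breaks through oxidation, spontaneous base loss and unligated Okazaki fragments. PARP1 binds these, and talazoparib traps it on the DNA. Because the culture is proliferating, cells keep entering S phase and meeting these obstacles. The resulting stalled forks and single-stranded gaps activate ATR, which phosphorylates Chk1 on Ser345 without any methylation being involved.

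Would that be large enough to see? With a weak trapper at a modest dose, it might not be. But talazoparib inhibits PARP at low nanomolar concentrations and is an exceptionally strong trapper, so 5 µM is roughly a thousand times its inhibitory concentration. I would expect substantial replication stress and S/G2 accumulation, even with intact homologous recombination. MGMT offers no protection against this, and normalising to total Chk1 will not remove it.

So I expect the untreated lane to show a faint basal band, the temozolomide-only lane to look about the same, and the combination lane to remain clearly elevated. That would look like a prolonged temozolomide checkpoint, although talazoparib alone would be sustaining it. I would add a talazoparib-only group with identical exposure and medium changes at every time point. Under our supposition, it should roughly match the combination at 24 hours, and only an excess over it could be credited to temozolomide. Titrating talazoparib down into the nanomolar range would make such an excess easier to see.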